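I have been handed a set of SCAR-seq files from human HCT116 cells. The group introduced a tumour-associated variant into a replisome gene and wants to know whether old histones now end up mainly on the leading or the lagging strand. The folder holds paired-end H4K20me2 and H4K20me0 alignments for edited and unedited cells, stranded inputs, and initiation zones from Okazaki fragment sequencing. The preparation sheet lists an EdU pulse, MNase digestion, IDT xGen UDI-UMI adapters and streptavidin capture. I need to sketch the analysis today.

The adapter entry is the line that matters most. SCAR-seq libraries made with xGen UDI-UMI adapters are reported to read out the complement of the nascent strand. If I call the signal with read 1 on the forward strand F, and that on the reverse strand R, my nascent forward fragments will land in R. Had I reasoned from an ordinary Y-adapter diagram, I would have used (F − R)/(F + R) and given the group a convincing curve with the strands exchanged.

I will work in this order.

1. I will read the code to confirm that it assigns fragments by read 1 and does not already swap strands, since two corrections would cancel.
2. I will calculate counts per million for each strand in 1 kb windows and average across 30 neighbours on either side.
3. I will subtract the corresponding stranded input, replace negative values with zero and drop windows where both strands are under 0.3 counts per million. These settings come from mouse stem cells, so I may need to adjust them.
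4. I will compute **(R − F)/(R + F)** and average it around the initiation zones.
5. I will read negative values on the left and positive values on the right as leading-strand bias, and the mirror image as lagging-strand bias.

How will I know that the sign is right? The inversion rests on a methods note citing the manufacturer, with no mechanism given, so I want independent evidence. Symmetry in the unedited cells cannot supply it, and neither can opposite biases of H4K20me2 and H4K20me0, because both survive a global flip. The variant itself is the unknown.

I will therefore ask for H4K20me2 libraries from mouse MCM2-2A cells, made with the same adapters, and run them through my code with the mouse genome and zones. They should lean strongly towards the leading strand. If they lean the other way, I must fix my orientation before interpreting the variant.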